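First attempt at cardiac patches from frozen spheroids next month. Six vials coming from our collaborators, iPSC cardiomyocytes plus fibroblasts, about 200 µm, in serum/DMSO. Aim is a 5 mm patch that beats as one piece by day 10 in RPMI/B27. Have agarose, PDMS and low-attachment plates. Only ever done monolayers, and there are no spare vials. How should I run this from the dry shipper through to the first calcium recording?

I'd fuse them in agarose wells, thawing one vial first as a pilot. Get the collaborators' protocol and counts now, because a 5 mm patch takes about 600 spheroids per layer and you want two layers. Cast 2% agarose around a 5 mm PDMS plug and soak it in medium overnight.

Transfer the vials straight to vapour-phase nitrogen. Thaw at 37°C for about two minutes, then dilute tenfold, dropwise, with RPMI/B27 containing insulin, 10% serum and 10 µM Y-27632. Let them settle, wash once and recover overnight in that medium in low-attachment plates, spread thinly. Use albumin-rinsed, wide-bore tips throughout.

Next day, rinse away debris, load the mould and let them settle for 30 minutes before gently adding several millilitres of RPMI/B27. Leave them for 48 hours, then change half daily. Expect beating around days 2 to 5, synchrony over the following days and some shrinkage. If the pilot balls up, anchor the next on PDMS posts. If it won't fuse, use a little fibrin with aprotinin.

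On day 10, load 5 µM Fluo-4 AM with 0.02% Pluronic for 45 minutes, wash for 20 minutes and record in Tyrode's at 37°C, at 50 frames per second or faster. Opposite edges should fire in step. Film the beating first, and practise loading on a monolayer.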